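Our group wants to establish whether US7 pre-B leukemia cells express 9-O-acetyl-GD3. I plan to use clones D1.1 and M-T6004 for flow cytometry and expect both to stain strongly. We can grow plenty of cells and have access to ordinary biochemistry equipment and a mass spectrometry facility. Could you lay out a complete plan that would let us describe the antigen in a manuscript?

Agreement between these clones will not identify the ganglioside. Both detect numerous proteins on US7 blots, including bands near 100 and 75 kDa, probably because of similar O-acetylated sugars. The upper band contains nucleolin. Proteins may add to your flow signal, although binding could instead depend on denaturation and say little about intact cells.

1. Look for the lipid directly, since your claim rests on this. Prepare an extract without alkali, which removes O-acetyl groups, and try thin-layer immuno-overlay or mass spectrometry. Both antibodies are suitable for separated lipids.

2. Treat replicate lysate strips with active or inactive 9-O-acetylesterase, then probe with each clone and its isotype control. Confirm acetyl removal using esterase-inactive hemagglutinin-esterase Fc. Bands lost only with active enzyme are O-acetylated proteins that could add to staining. Persistent or isotype-positive bands indicate other binding or background, and a blank blot makes protein involvement less likely.

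3. If the manuscript needs a band characterized, lyse cells in 1% Triton X-100 at pH 7.4.

4. Enrich on Cancer antennarius lectin with 50 mM calcium chloride and elute with 200 mM citrate. Blot input, flow-through and eluate. Expect a few eluted bands, with much nucleolin and many reactive proteins remaining unbound.

5. Digest the eluate with Clostridium perfringens sialidase beside a buffer control. The 100 kDa band should disappear as nucleolin shifts to about 75 kDa. Both antibodies still detect a doublet there, so this digestion cannot serve as a blank.

6. Immunoprecipitate the candidate alongside an IgG control and blot with the glycan antibody. M-T6004 binds precipitated nucleolin. D1.1 probably recognizes it too, given the size, lectin capture and sialidase response. Identify unknown bands by mass spectrometry.

Write up the cytometry as D1.1 and M-T6004 reactivity. State that the ganglioside is present only after step 1 confirms it, and assign it no particular share of the staining.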